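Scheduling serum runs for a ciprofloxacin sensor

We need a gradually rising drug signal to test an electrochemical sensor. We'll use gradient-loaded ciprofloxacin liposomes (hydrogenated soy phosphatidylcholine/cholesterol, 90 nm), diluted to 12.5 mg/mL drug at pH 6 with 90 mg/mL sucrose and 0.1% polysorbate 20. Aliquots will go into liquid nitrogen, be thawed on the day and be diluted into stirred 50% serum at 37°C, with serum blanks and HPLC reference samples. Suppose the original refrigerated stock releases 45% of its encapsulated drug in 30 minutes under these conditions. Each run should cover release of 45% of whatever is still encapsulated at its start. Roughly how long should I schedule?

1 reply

Thirty minutes carries over only if the thawed liposomes hold their drug in the same state as the refrigerated ones. Freezing could rupture some vesicles, but you have about as much sucrose as you could reasonably want for protection. Any drug that escapes will appear as a starting offset, which your definition of the target already excludes.

Polysorbate might make the membrane leakier and shorten the run. However, it is greatly diluted on entering serum, and hydrogenated phosphatidylcholine with cholesterol remains a tight bilayer at 37°C. Serum binding could lower the sensor's response, but ciprofloxacin binds modestly and roughly proportionally, so that should affect amplitude more than timing.

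The physical state of the drug matters more. Gradient loading concentrates ciprofloxacin inside the vesicles well beyond its ordinary solubility, and it can remain supersaturated in the refrigerator. Freezing provides ice surfaces and further concentration that can nucleate crystals, while sucrose preserves the vesicles and a little surfactant may help the membrane accommodate crystal growth. I would therefore expect many thawed liposomes to contain a drug nanocrystal. Efflux follows the dissolved concentration, which is then capped near saturation, so it no longer scales with the total drug inside. Release should become slower and more nearly linear.

For scale, 45% in 30 minutes corresponds to a first-order constant of about 0.02 per minute. If crystallisation leaves a quarter to a half of the drug dissolved, and the crystal replenishes that pool, you would release about 0.5 to 1% of the starting load per minute. Reaching 45% then takes roughly 45 to 90 minutes, or longer if dissolution is limiting. Those fractions are assumptions, so I trust the direction more than the exact figure.

Schedule two hours per run, expecting to reach the target in a little over one. Use the first thawed aliquot's HPLC time course, with free drug separated from encapsulated drug, to trim the remaining slots.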